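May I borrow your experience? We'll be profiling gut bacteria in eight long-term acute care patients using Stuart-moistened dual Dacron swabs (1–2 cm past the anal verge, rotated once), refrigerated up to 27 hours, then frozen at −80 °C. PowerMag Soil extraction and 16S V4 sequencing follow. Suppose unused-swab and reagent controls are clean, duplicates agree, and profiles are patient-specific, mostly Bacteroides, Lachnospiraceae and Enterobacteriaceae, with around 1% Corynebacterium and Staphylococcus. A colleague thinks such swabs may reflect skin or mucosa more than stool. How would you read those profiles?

I'd first ask what a swab encounters that a stool sample doesn't. It crosses perianal skin and rubs the canal lining, so it could collect those communities with little faeces. If skin dominated, though, I'd expect abundant Corynebacterium and Staphylococcus, probably with Finegoldia, Anaerococcus and Peptoniphilus. Here the first two total about 1%. Even allowing several times that for other skin organisms, the main proportions would barely move. That makes sense, because even a faint faecal smear carries far more bacteria than a small patch of skin.

Agreement between duplicates doesn't settle this for me, since both swabs share the same site and any sampling bias. Clean blanks likewise only address contamination from materials and processing. The composition itself is the stronger evidence.

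Mucosa is harder for me to separate, because it shares many taxa with stool, and oxygen near the wall could favour Enterobacteriaceae. But one shallow rotation should mostly collect faecal residue and loose mucus. Abundant Enterobacteriaceae are also unsurprising in long-term acute care, where antibiotic exposure is common. Could they have grown during storage? A misleading bloom would need several doublings, which is unlikely in refrigerated, non-nutritive Stuart medium within 27 hours.

I'd read these as real, patient-specific distal gut profiles and a reasonable proxy for stool, with a minor skin contribution. Individual percentages may differ somewhat from stool, and claiming exact equivalence would require paired samples, but nothing here suggests that skin or mucosa is driving the results.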